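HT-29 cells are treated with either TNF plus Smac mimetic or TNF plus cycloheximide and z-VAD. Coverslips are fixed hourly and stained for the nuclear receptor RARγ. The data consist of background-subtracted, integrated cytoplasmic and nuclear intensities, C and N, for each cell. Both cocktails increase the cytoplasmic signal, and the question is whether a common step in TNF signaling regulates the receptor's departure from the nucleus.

Define F = C/(C+N). A cocktail's change from untreated cells is roughly ΔF = S + G, where S is selective release and G is general release. Measuring RARγ alone gives one equation with two unknowns, so S could be zero.

A similar nuclear protein lacking that regulation, here RARα, approximates G. Therefore, RARγ moving beyond untreated variation while RARα stays nuclear supports selectivity, whereas both moving means release is not specific to RARγ.

Because G depends on the cocktail, image both receptors under each, at matched times before rupture, before proposing any common step.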